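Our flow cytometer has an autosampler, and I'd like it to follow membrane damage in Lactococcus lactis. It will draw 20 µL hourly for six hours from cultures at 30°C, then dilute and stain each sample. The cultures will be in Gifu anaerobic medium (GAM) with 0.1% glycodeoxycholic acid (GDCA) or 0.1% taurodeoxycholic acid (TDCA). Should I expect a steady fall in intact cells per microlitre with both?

Those counts rest on an unattended needle collecting the stated volume every time. Whenever a liquid changes consistency during a run, an instrument may go on producing numbers from short or unrepresentative draws, and a successful first sample says little about the last.

Both salts may well damage your cells, but I would distrust a fall in the GDCA culture in particular. Poor aspiration could pass for cell loss, and an uneven sample could err either way. Diluting after the draw wouldn't help.

My reason is a lone report from Lactobacillus assays at 37°C, where GAM with 0.1% GDCA can gradually turn solid and prevent serial OD600 sampling. At 0.05% it can be followed for six hours. TDCA is fine there at 0.1% despite its identical core, as are glycocholic and taurocholic acids. With the cause unknown, I can only suspect the same for your organism and temperature. Start GDCA at 0.05%, leave TDCA at 0.1%, and rehearse all six hours at 30°C away from the instrument, with and without cells. Tilt and pipette the tubes each hour. Load only conditions that flow freely to the end, and retest any others at a lower concentration.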